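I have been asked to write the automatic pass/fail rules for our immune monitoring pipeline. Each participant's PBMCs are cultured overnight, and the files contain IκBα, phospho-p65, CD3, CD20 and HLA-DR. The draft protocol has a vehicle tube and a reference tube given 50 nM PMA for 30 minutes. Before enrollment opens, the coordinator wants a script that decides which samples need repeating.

A rushed script would pass half-shifted T cells as normal without ionomycin, then reject good samples for having flat monocytes. I would be keeping faulty runs and repeating sound ones.

What should my reference tube look like? I am measuring early signaling, where protein kinase C can switch on IκB kinase, so the two-drug requirement for cytokines does not carry over. Essentially every T cell should respond, and so should the B cells.

My main rule will therefore require both lymphocyte populations to move as a whole against their own vehicle controls, with IκBα falling and phospho-p65 rising. A large stationary T cell peak will trigger a review of reagent, temperature and fixation. I shouldn't demand that nearly every event cross a fixed gate, though, because fully shifted distributions can overlap baseline.

I'll exempt monocytes from the PMA rule and request a 30-minute tube with 100 ng/mL ultrapure LPS to qualify them. The evidence behind these expectations is narrow, so my numerical cutoffs must come from our own healthy pilot samples.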